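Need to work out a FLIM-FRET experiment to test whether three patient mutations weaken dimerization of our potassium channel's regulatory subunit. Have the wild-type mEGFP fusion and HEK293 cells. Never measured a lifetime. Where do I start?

Start by measuring your wild-type mEGFP fusion alone on a TCSPC confocal, with the facility's help. Use pulsed excitation near 485 nm, collect 500 to 550 nm, and expect about 2.4 to 2.6 ns.

Meanwhile, make mEGFP and mCherry fusions of all four variants. Cotransfect matching pairs at 1:2 donor to acceptor, about 1 µg per 35 mm glass-bottom dish, and image at 24 hours. Include each donor alone in every session, an mEGFP-mCherry tandem, and a noninteracting acceptor in the same compartment.

Collect roughly 100,000 photons per cell from 20 cells per condition on three days. Efficiency is 1 minus the ratio of paired to donor-only lifetime, using amplitude-weighted means. Use each variant's own donor-only value, because even a mutation far from the tag can shift it. Plot efficiency against mCherry intensity, since a poorly expressed mutant can mimic a weaker dimer.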